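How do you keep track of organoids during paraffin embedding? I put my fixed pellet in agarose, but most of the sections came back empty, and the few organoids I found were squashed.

Make the organoids visible and concentrate them in one plane. Empty sections usually mean you've cut above or past them, while squashing suggests hard spins, underfixation or abrupt dehydration.

1. Remove Matrigel with cold recovery solution, then fix in 4% PFA for 30 to 60 minutes at room temperature. Pool several domes and use BSA-coated, wide-bore tips.
2. Let them settle by gravity, or spin at no more than 100 g.
3. Tint them briefly with hematoxylin, rinse, and remove nearly all the liquid.
4. Resuspend in 30 to 50 µL of warm 2% low-melting agarose or HistoGel. Transfer to a small, flat mold and keep it warm for a few minutes so they sink before it sets.
5. Ink the opposite face for orientation, then process through graded ethanols, starting at 50 or 70%, to limit collapse.
6. Embed with the organoid face down and trim very little. Collect serial 4 to 5 µm sections, checking an unstained one every 25 to 50 µm with the condenser diaphragm partly closed.

If the organoids are all flattened in the same direction, suspect cutting compression, and use a fresh blade and a well-chilled block. Cut deeper into your existing block before discarding it, too, because the pellet may still be in there.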